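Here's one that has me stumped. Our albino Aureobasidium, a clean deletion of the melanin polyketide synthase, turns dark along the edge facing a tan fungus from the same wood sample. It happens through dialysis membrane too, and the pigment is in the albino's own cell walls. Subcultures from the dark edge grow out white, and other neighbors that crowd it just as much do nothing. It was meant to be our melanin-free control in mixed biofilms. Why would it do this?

Your tan fungus is probably leaking a precursor of DHN melanin, such as scytalone. Deleting the polyketide synthase removes only the first step, so the albino's remaining enzymes can turn a borrowed intermediate into real wall melanin. That fits the membrane result, the white subcultures and the specificity to one neighbor, which may be tan because its own pathway is blocked further along. Less likely, it releases another phenolic that the albino's laccases oxidize.

Three tests should sort this out:

- Apply cell-free filtrate or an ethyl acetate extract of the tan fungus beside the albino, with a medium or solvent blank and scytalone if available. Darkening shows that the donor makes the substance without prompting.
- Repeat with tricyclazole at about 10 to 30 µg/mL, checking the dose on your wild type. Loss of darkening or a reddish shift supports an early DHN intermediate. Continued darkening leaves DHN itself, which enters after the block, or another phenolic.
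- Run LC-MS on the active extract to identify the compound.

For biofilms containing this neighbor, you can't assume the albino is melanin-free. The easiest fix is to substitute a partner that doesn't darken it, screening each one on plates first. If the tan fungus must stay, also deleting scytalone dehydratase should block rescue by early intermediates, though not by DHN.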